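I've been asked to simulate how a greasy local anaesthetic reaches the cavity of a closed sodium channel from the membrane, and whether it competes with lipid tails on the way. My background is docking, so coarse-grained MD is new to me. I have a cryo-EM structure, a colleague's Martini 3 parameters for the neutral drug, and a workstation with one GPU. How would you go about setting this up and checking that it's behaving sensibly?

I would run unbiased simulations with several drug copies in the membrane, alongside drug-free controls, using GROMACS.

- Keep the pore domain, repair missing loops and confirm that the gate is closed and the side fenestrations are open. Convert it with martinize2, using an elastic network of about 700 kJ/mol/nm² with a 0.9 nm cutoff.

- Use insane to embed it in POPC in a box about 12 nm wide, with 0.15 M NaCl. Add 10 to 20 drug molecules across both leaflets.

- Minimise, equilibrate for 50 to 100 ns with backbone restraints, then run at 310 K with a 20 fs step and semi-isotropic pressure coupling. Aim for five 10 µs replicas per condition, expecting roughly a few microseconds daily.

Before production, test the drug in a small protein-free bilayer. It should sit around the glycerol and upper tail region without clumping. Ask whether your colleague checked its logP against experiment. POPC should remain fluid at about 0.65 nm² per lipid.

Count drug and tail beads in each fenestration and the cavity. Look for repeated entries and exits, and for reduced tail occupancy relative to controls as evidence of competition.

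Count cavity water too, since an elastic network may keep a pore wet when it should dry, suppressing tail entry. Check with short atomistic runs whether yours dries. If so, repeat the comparison with cavity water removed and kept out by a repulsive spherical flat-bottomed restraint on water alone, weakly restraining the backbone to stay aligned.

If nothing enters, check for elastic bonds spanning the fenestrations, which can stop them widening, before trying umbrella sampling. Martini poses are approximate, so backmap to atomistic detail before interpreting contacts as you would in docking.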